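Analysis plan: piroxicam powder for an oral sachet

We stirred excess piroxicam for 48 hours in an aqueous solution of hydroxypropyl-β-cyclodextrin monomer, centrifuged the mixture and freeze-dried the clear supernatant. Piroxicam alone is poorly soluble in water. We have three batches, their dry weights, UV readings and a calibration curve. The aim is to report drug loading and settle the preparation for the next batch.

Aqueous loading can fall short when a poorly soluble drug must enter an insoluble, crosslinked cyclodextrin network. Little drug dissolves and loaded particles are discarded with the pellet, so soaking in an ethanol solution of the drug and filtering can work better. Our cyclodextrin is uncrosslinked and dissolved. Its complex stays in the supernatant, and ethanol would weaken binding.

We will therefore keep the aqueous preparation. For each batch, we will obtain drug mass from the calibration, subtract it from powder mass to get carrier mass, and report 100 × drug mass / carrier mass.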